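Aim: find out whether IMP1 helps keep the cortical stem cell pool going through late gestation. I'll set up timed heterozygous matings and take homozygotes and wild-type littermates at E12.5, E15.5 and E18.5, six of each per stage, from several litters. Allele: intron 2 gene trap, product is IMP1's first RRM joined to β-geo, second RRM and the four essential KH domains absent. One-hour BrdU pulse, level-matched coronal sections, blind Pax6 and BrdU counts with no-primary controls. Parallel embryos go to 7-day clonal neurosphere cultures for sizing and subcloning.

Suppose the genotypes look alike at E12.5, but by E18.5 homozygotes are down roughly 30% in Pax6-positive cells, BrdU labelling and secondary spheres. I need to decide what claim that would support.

The trap leaves RRM1 fused to β-geo, so could the remnant matter? IMP1 depends on its KH domains for RNA binding and stable assembly on transcripts, and all four are gone. The fusion has little prospect of either doing IMP1's job or competing for its targets. Any residual activity would tend to soften the phenotype. I can treat this as a loss-of-function allele.

Similar values at E12.5 suggest that the pool is established normally. Fewer Pax6-positive cells at E18.5 show that it then falls behind, and reduced BrdU labelling means fewer cells in S phase. Fewer secondary spheres add functional evidence of impaired self-renewal that persists outside the embryo.

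The supported claim is that IMP1 is needed to maintain a normal-sized cortical stem/progenitor pool and full self-renewal capacity through late gestation. A 30% deficit makes this a partial requirement. E15.5 will help date the onset, and the BrdU-positive fraction of Pax6 cells will show whether the remaining progenitors also cycle less. Whether the missing cells differentiated early or died is the follow-up question.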